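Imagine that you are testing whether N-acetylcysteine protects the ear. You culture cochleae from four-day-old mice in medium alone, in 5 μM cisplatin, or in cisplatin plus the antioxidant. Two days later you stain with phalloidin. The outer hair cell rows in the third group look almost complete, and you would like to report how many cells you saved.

Each V in that picture appears because phalloidin binds the top of a cell. Cisplatin can behead cells and leave those tops in place, perhaps one cell in fifteen, although that estimate is loose. That is enough to make partial rescue look complete.

So stain the bodies with a myosin VIIa antibody, and look under every V, one optical section at a time. Count it only if its own body is there. Do this at matched locations in all three groups, then express each group's mean as a percentage of the control mean.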